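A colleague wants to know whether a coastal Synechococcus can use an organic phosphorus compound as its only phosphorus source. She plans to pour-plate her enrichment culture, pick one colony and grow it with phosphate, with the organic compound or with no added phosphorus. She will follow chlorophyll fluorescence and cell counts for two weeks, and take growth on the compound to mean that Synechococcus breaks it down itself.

Most people would start with a pour-plate colony, as she does. Such colonies often carry heterotrophic bacteria, however, and these could release the phosphorus that she credits Synechococcus with obtaining. Her conclusion requires a pure culture.

She should first inoculate marine broth beside a sterile-medium control, and use flow cytometry to look for SYBR Green-stained cells without chlorophyll. If there are none and the broth stays clear for three days, she can proceed. Otherwise I recommend filter plating, which purifies several Synechococcus strains, although it has not been shown to beat pour plating or liquid dilution.

1. Passage during exponential growth as needed to bring heterotrophs below 50% of cells, ideally below 10%.
2. Make 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, add the helper Henriciella at 100,000 cells/mL and pour.
3. Place a 47 mm, 0.2 µm polyethersulfone filter on the set gel and immediately add twelve 10 µL spots at 125 cyanobacteria/mL. Set up separate denser spots, up to undiluted, and a pour plate as controls.
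4. Dry the spots completely in a laminar flow hood for 30–60 minutes. Seal and incubate upright for four to six weeks, expecting dense spots within two.
5. Pick many colonies from the most dilute spots, where they are probably clonal, into 200 µL of Pro99 each. Test 20 µL in 180 µL of marine broth.
6. Confirm clean picks by cytometry once grown and again after scale-up. Replate dirty ones, since a second round can succeed.

If only the controls grow, another helper, ideally from her enrichment, is an unproven but reasonable next attempt. If that fails, or nothing grows, she should use liquid dilution. She should begin the phosphorus treatments only with a line that has passed both purity tests.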